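**Background**

Block β-catenin production shortly after a sea urchin egg is fertilized, and skeleton-forming genes still switch on. A hasty reader would call them independent of β-catenin. In fact, the brief burst made before the block is sufficient, and blocking before fertilization abolishes their expression.

In blood vessel muscle, an inhibitor of cyclic AMP signalling can leave the response to a saturating stimulus unchanged, probably because that response uses little of the available kinase. Testing a full range of stimulus concentrations uncovers the lost sensitivity.

In each case, an outcome with modest requirements conceals a substantial change in supply.

**Exercise**

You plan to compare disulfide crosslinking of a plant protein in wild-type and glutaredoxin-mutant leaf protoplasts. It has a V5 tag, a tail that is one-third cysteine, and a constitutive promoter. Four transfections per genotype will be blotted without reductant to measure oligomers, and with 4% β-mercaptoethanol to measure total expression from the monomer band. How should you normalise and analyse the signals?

**Solution**

Membership of an oligomer probably has modest requirements too, so it can stop responding while crosslinking continues to vary. One disulfide corresponds to the burst of β-catenin or the small kinase pool. Both genotypes may therefore be all oligomer without reductant, inviting the false conclusion that the glutaredoxin does nothing.

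The analogies cannot tell you a second fact: 4% reduces some very cysteine-rich proteins only partly, and this may be one of them. Its monomer band would then understate expression, especially in the more resistant sample.

Base the analysis on partial reduction instead. Divide each N-ethylmaleimide-blocked lysate among matched buffers, provisionally 0, 1, 4, 10 and 30% β-mercaptoethanol. Transfer everything, including the wells, and calculate oligomer/(monomer + dimer + oligomer) within each lane. Compare the four transfections at one dose where wild type gives a clear mixture. Estimate expression from the strongest reduction only if the oligomers actually collapse.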